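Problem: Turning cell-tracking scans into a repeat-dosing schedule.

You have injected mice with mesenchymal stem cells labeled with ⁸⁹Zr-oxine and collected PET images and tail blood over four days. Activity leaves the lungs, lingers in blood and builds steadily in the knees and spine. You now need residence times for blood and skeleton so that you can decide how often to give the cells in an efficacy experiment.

Do not set the schedule from these curves. Dying cells release ⁸⁹Zr, which circulates and lodges in bone, inflating both residence times. Killed-cell and free-isotope controls reveal this but cannot remove it.

Repeat the imaging with deferoxamine, 50 mg/kg intramuscularly, starting 30 minutes before the cells and continuing three times daily until the final scan. It gets most released metal excreted, apparently without stripping live cells. Keep an unchelated group to estimate the removable background, and calculate residence times from the chelated mice. For ⁶⁸Ga, use deferiprone instead.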